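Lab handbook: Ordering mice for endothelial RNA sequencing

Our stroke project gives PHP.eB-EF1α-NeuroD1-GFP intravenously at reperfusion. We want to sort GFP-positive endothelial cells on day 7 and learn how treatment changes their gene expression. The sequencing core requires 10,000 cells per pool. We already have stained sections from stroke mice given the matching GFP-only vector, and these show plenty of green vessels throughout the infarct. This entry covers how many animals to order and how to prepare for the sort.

Most people would first calculate the order from the GFP-only sections. That could leave the sort dozens of times short. PHP.eB enters through endothelium, which both injury and cargo can alter. After stroke, endothelium can make up about half of reporter-labeled cells, but with NeuroD1, expect nearer 1% by day 7.

1. Pilot NeuroD1-GFP itself in stroke mice, at the planned dose, route and time. This matters most, because matching capsid and promoter does not guarantee matching expression. Include healthy and stroke GFP-only groups to separate injury effects from cargo effects. Add independent lineage tracing, since NeuroD1 might change cell identity.

2. Collect brains around days 3 and 7 and at any later endpoint, because endothelial and astrocytic expression can be brief.

3. Co-stain GFP with CD31, NeuN, GFAP, Iba1 and Olig2 to assign cell types. Add NeuroD1 to confirm cargo expression and Ly6A to follow the capsid's receptor.

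4. Count core, peri-infarct and contralateral tissue separately. Record densities alongside percentages, because a smaller infarct changes what you sample.

5. Calculate each vector's order from its own pilot: animals per pool = cells required / (GFP-positive cells recovered per animal × target fraction). If you recovered 20,000 per mouse, a 50% fraction would require one mouse, whereas 1% would require fifty. Confirm yields by cytometry, and consider sorting on CD31 regardless of GFP.

6. Test GFP-negative endothelium for cargo RNA and vector genomes, since dark cells may still express the cargo. Compare matched cell types, because total GFP-positive pools confound treatment with cell composition.

These planning fractions rest on limited evidence from one vector design, so confirm them in your pilot before ordering.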